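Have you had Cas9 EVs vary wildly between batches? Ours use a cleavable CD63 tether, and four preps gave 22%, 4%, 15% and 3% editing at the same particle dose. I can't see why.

That spread is a common problem, and I would first suspect varying active Cas9 per particle. Counts include empty vesicles and transfection debris, so equal particle doses can hide very different cargo doses.

Blot equal particle numbers from all four preps for Cas9, plus VSV-G if you use it. Low Cas9 or VSV-G points to production, so standardize passage, density and plasmid ratios. Mostly uncleaved fusion means the release step needs optimizing. If your tether is self-cleaving NS3, try producing without inhibitor, since cleavage may not resume after washout. If the blots match, check guide loading by RT-qPCR and raise the guide plasmid if it is low.

Also retest all four on one plate at three doses. If they converge, suspect your recipient cells or assay day.

For future batches, dose by released Cas9, freeze single-use aliquots and keep the 22% prep as your reference.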